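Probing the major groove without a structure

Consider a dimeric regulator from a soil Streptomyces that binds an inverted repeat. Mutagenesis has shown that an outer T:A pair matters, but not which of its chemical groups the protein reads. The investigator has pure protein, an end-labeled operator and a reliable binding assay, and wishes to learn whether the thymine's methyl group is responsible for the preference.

Uracil is thymine without its methyl, so it looks like the perfect test. Yet a protein may distort the demethylated DNA and bind about as well in a new arrangement. A recognized methyl then appears worthless. The remedy is to test the methyl on a second base and to examine the complexes themselves.

First, prepare duplexes of about 60 base pairs containing T:A, U:A, C:G and 5-methyl-C:G, leaving one half of the repeat unchanged. Determine all four dissociation constants in replicate, regardless of the uracil result. Complexes too weak to survive electrophoresis can be measured by competition with the labeled reference.

Next, obtain two estimates of the methyl's worth, RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], and weigh each against experimental scatter. At 25 °C, RT equals 0.59 kcal/mol.

Then treat the thymine, uracil and methylcytosine duplexes, labeled at one end of one strand, with DNase I, both alone and saturated with protein. The protein-free lanes, examined first, show what the substitution does to the DNA. Further differences upon binding signal a changed complex, and protection of the unmodified half verifies that protein is bound. Matching band shifts are no substitute, since local distortion need not affect mobility.

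Finally, combine the evidence. Restored binding and normal cleavage with methylcytosine favor recognition even when uracil costs nothing. Abnormal cleavage of the uracil complex disqualifies its Kd as a measure of the native methyl. Two null comparisons, with specific binding and matching patterns, argue against an important contact. Loss of specific binding by both cytosine duplexes settles nothing, because the protein may need other features of T:A.

This masking has been documented too sparsely to say how often it occurs, and energetic compensation remains an interpretation. DNase I neither defines a distortion nor catches every one. Rescue may also reflect DNA shape, especially at indirectly read central positions.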